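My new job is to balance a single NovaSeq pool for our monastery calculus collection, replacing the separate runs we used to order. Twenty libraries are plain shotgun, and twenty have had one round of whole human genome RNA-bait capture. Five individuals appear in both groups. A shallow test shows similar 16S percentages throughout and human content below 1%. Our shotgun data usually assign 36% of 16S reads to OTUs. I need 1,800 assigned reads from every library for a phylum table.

Giving each captured library about twice the reads of a shotgun library is the step that matters most. Equal shares would produce similar 16S counts, but after capture only about half as many of those reads may land in OTUs. That can happen with hardly any human DNA present and with human fragments getting longer, and I have no reason to think a different sequencer will fix it.

The required 16S count is target ÷ (p × r), with p the shotgun assignment rate and r the captured rate relative to it. Shotgun libraries need 1,800 ÷ 0.36 = 5,000. With r = 0.5, captured ones need 10,000. Dividing by each library's 16S proportion gives me total reads.

Since r is poorly established across protocols, I will estimate ours from the five shared individuals, using identical settings, before fixing the volumes. I will also examine duplication, because extra copies of the same molecules add nothing.

Afterwards I will compare those pairs at matched assigned depth. Their phyla should agree closely, but that would not justify merging the groups at finer ranks.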